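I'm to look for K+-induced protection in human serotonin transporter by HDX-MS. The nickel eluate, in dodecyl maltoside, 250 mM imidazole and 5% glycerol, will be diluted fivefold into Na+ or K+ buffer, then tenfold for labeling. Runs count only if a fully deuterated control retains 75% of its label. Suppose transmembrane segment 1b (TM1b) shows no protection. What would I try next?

Back-exchange is the usual suspect, but any accepted run will have kept most of its label.

I'm less comfortable that both samples inherit an additive which I'm trusting subtraction to remove. That works only if both states respond to it equally. Otherwise the unequal part stays in the answer.

Here I'd have 50 mM imidazole during equilibration and 5 mM during labeling. For unknown reasons, imidazole raises this transporter's uptake in K+, including in TM1b, TM10 and the TM12/C-terminal helix, while doing little in Na+. That rise could offset real protection, and I'd wrongly write TM1b off as unresponsive.

Equal carryover needn't cancel, so removal comes before extra replicates. I'll dialyze into each target buffer, hold detergent and lipids constant, confirm ligand binding and repeat the labeling. Alongside, I'll add imidazole back in both ions, at 50 mM and then 5 mM, with pH matched. If it was hiding protection, that protection should appear after dialysis and shrink on add-back. Only the imidazole-free difference gets credited to the ion swap.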